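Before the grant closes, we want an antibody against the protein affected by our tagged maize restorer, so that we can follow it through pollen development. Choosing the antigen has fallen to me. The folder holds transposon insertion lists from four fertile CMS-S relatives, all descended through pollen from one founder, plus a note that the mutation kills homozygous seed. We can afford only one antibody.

The expensive mistake would be dropping the right gene at the first filter. Every pollen generation since the founder has selected for any mutation that restores function, and many loci qualify. One of these four could be fertile for a reason of its own. If I assume 5% exceptions, a four-way intersection misses our gene with probability 1 − 0.95^4, nearly one in five. That rate is only a placeholder until I genotype more plants.

I will keep everything present in three of the four, including when other insertions appear in all of them. I will also check whether two plants missing an insertion share a branch, since they could have inherited a single new restorer.

The list will be longer, so I will trim it by PCR in a larger family. Fertile noncarriers get crossed to a known CMS-S heterozygote before they can disqualify anything. An ear with about half its kernels defective argues against the candidate, while a normal ear points to a separate restorer. The antigen order should wait until an independent allele confirms the gene.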